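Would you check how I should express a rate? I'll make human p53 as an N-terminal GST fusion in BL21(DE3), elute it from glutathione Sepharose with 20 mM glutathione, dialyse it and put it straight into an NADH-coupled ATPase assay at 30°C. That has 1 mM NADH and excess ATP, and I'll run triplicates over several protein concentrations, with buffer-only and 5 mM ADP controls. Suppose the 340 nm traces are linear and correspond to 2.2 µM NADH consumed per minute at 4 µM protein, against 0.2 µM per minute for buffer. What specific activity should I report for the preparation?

Let's subtract the blank first: 2.2 minus 0.2 leaves 2.0 µM NADH per minute. One NADH is oxidised per ADP formed, so we have 2.0 nmol ATP per minute per mL. The fusion is about 70 kDa, from 44 kDa of p53 and 26 kDa of GST, making 4 µM about 0.28 mg/mL.

Could the tag generate that signal? It would need to turn over about once every two minutes, but GST is a glutathione transferase with no established ATPase or NADH oxidase activity. Residual glutathione doesn't appreciably oxidise NADH by itself either, so we can dismiss the tag as a likely source.

Bacterial ATPases are more plausible, because after one affinity step, chaperones or a trace of a fast enzyme could supply the whole rate. That matters if we claim p53 is the catalyst, but their activity is legitimately part of the preparation's specific activity.

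We should also check the optics, since 1 mM NADH has an absorbance of about 6.2 over 1 cm. We need a short path that keeps readings within the instrument's range, with that path used in the conversion. Taking the stated linear rates as properly calibrated, no correction is needed.

Dividing 2.0 by 0.28, we report about 7 nmol ATP per minute per mg protein at 30°C, equivalent to 0.5 ATP per minute per fusion monomer. We describe it as the buffer-corrected apparent ATPase activity of the GST-p53 preparation, without assigning it to p53 itself.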